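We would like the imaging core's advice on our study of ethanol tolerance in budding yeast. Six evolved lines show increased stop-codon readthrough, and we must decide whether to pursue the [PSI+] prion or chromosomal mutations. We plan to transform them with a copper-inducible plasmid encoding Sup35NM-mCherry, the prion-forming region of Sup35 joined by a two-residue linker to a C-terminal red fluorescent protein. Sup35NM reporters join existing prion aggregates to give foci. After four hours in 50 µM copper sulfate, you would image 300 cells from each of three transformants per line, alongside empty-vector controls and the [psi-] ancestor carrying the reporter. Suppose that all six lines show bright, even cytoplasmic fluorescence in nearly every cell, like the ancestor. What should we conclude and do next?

Even fluorescence in all six lines would seem to favor chromosomal mutations, provided this reporter would have formed foci had the prion been present.

Sampling is not the weakness, because 900 cells per line would reveal foci in even one percent of cells. Failed induction is excluded by the brightness. Prion loss during transformation is unlikely to explain eighteen separate transformants. Timing is also reasonable, since four hours covers about two divisions and several mCherry maturation half-times.

What remains is the competition between making fluorescent protein and recruiting it into aggregates. If induction supplies ten times the native Sup35 level and only a twentieth is incorporated, 95 percent of the signal stays diffuse. The remainder, spread among perhaps hundreds of small particles, would be invisible. A good reporter is recruited fast enough to escape this, but nothing stated shows that this construct is. A two-residue linker might hinder assembly, although the flexible M region argues against simple crowding. Cleavage could also release stable, bright mCherry. Fusion behavior is known to vary with linker and fluorophore, so the success of other Sup35NM reporters does not validate this one.

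Neither control addresses that risk. Empty vector measures background, and the [psi-] ancestor should look diffuse whether the reporter works or not. All 5,400 evolved cells could thus share a single false negative. Meanwhile, the readthrough still needs explaining, and [PSI+] remains a natural candidate.

The images alone should therefore be read as inconclusive. That judgment is firm, although reporter failure itself is only a possibility. The next step is to image a known [PSI+] strain, ideally a weak variant in the same background, with the identical plasmid and induction. In parallel, that strain and the six lines should be passaged on about 3 mM guanidine hydrochloride, which inhibits Hsp104 so that prion seeds dilute out over a few dozen generations, and then retested for readthrough without the drug. Lines that lastingly lose readthrough should be pursued as prion candidates, whatever their images showed. Lines that retain it while the control is cured should go to sequencing.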